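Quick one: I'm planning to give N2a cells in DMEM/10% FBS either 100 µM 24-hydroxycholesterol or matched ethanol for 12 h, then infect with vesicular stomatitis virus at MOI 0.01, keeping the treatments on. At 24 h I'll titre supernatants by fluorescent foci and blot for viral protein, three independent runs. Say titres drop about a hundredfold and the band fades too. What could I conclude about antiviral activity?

The dose is what worries me. 24-Hydroxycholesterol can kill neuronal cell lines at a few tens of micromolar, and you would be giving N2a cells 100 µM for about 36 hours in total. Serum will bind some of it, but you can't count on that to protect them. Substantial injury is likely, and it could be under way before the virus goes on.

Could that account for a hundredfold drop? Yes, because at MOI 0.01 the yield depends on several rounds of infection. Fewer cells, each making less virus, compound the loss at every round, so you wouldn't need anything like 99% cell death. The viral band would fade for the same reason, even with equal protein loading. Ethanol controls only for the solvent, and three runs would reproduce the toxicity too. Oxysterols can have real antiviral effects, but both of your readouts would look the same either way.

Run a dose series, roughly 0.3 to 100 µM, with uninfected cells treated in parallel for the full exposure. Measure live cell counts plus ATP or LDH release, and look for titres falling at doses where the cells remain healthy.

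As planned, you could conclude that 100 µM treatment lowers virus yield, but you couldn't attribute that to specific antiviral activity. That claim needs inhibition at concentrations well below those that harm the cells.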